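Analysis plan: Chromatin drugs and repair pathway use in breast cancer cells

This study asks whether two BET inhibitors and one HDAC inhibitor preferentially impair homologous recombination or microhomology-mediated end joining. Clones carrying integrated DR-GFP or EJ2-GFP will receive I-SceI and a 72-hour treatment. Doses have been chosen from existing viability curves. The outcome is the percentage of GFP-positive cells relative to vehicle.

Drug-induced fluorescence can conceal inhibition despite replication and transfection normalization. Each drug and vehicle will therefore also be tested without I-SceI in both clones, at identical dose and duration. These samples will be analyzed first.

Where background is unchanged, the standard ratio will be reported. Where it increases appreciably relative to the nuclease-induced signal, the result will be labeled confounded and excluded from claims of pathway selectivity. Background-subtracted values will be considered approximate because the signals may not sum.

Confounded results will be remeasured with non-replicating plasmids linearized in vitro and validated by polymerase theta and DNA-PKcs inhibition. Cells will be pretreated for two hours and analyzed 24 hours after transfection, with confirmation of an unchanged cell cycle. Parallel intact plasmids will correct for expression under every treatment.

Percent repair will be 100 × F(cut)/F(intact), where F is reporter-positive count times mean intensity, divided by the equivalent transfection marker product. Drug-versus-vehicle differences will count as supporting evidence for chromosomal effects, since chromatin, replication, and exposure differ between formats.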